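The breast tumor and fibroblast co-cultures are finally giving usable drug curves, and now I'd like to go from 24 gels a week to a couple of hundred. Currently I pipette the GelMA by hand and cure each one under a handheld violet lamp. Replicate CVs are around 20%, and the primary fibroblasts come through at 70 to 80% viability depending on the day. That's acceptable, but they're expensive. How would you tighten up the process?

I'd replace the handheld lamp with a fixed 405 nm LED array that cures a whole plate on a timer. That removes your slowest step and probably some of the variation in stiffness and viability. Check with a radiometer that wells are within about 10% of each other, and match your present intensity and time. If those are uncertain, try 10 mW/cm² for 30, 45 and 60 seconds, keeping the shortest that gives stable gels.

Keep your formulation, since it works, and tighten the handling:

- Cast 10 µL gels in 96-well plates with a positive-displacement repeater. At a million fibroblasts per mL, 200 gels need only two million, plus 20% overage.
- Hold the GelMA at 37°C, shielded from light, and add cells to one plate's worth at a time. Remix gently every few rows and finish within ten minutes, since cells settle.
- Cure and feed immediately, because small drops dry quickly. Fill the outer wells with PBS, which leaves 240 gels across four plates.
- Reserve one GelMA lot and bank the fibroblasts at one early passage, harvesting at the same confluence each time.

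To locate the viability loss, check fibroblasts after harvest, after their wait in uncured GelMA, and a day after curing. An early loss calls for gentler detachment, a loss while waiting for smaller batches, and a late one for less light or initiator. If a late loss persists, try two hours in 5 mM N-acetylcysteine, washed out before harvest, to protect against curing radicals. It may not help breast fibroblasts, so check that viability improves and your drug curves hold.

Before spending primary cells, run a vehicle-only plate of tumor cells and map the signal. Drift with dispensing order suggests settling or cooling, while a pattern by position suggests lighting or evaporation. A CV of 10 to 15% is a reasonable target. Then compare old and new methods with one reference drug in co-culture, and keep vehicle and full-kill controls on every plate.

If drop shape remains variable, cast in silicone molds. A heated automated dispenser is worthwhile if you can borrow one, but a repeater will comfortably handle this scale.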